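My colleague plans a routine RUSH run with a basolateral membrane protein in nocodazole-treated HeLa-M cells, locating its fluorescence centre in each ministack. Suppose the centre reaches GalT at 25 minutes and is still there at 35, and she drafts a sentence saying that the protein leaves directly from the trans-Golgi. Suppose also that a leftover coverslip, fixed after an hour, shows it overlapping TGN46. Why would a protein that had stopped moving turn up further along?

The draft sentence goes beyond her data. In these ministacks, membrane cargo can appear to halt at the trans-Golgi and later overlap the trans-Golgi network (TGN), so the pause does not establish direct exit.

The reason is unsettled. Continuing arrival from the ER may maintain a cis pool while other molecules are already in the TGN, putting the centre between them. Alternatively, much of the protein may really leave from the trans cisterna, with a slower remainder going on. Her leftover coverslip shows only what stayed behind.

Because labs get different results, she should check this in her own cultures. She can release with cycloheximide, fix at 25, 40, 60 and 90 minutes, and record position together with remaining ER and Golgi intensity. A claim about the route also calls for immuno-electron microscopy at 25 and 40 minutes, counting cargo gold in each cisterna and the TGN.

If substantial signal passes GalT, she should delete the sentence. If it stays at GalT after the ER and cis pools empty, she should test direct exit by electron microscopy under those conditions. If the ER never empties, or only a trace reaches TGN46, she should call the route unresolved.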